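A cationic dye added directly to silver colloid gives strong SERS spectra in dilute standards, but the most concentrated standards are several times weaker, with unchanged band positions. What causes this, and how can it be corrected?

The likeliest cause is that the dye also controls aggregation. It neutralises the particles' negative charge, so an intermediate concentration forms the best-enhancing aggregates. Excess can produce large clumps that enhance poorly and settle out, or possibly restabilise the particles by reversing their charge. Look for sediment or a fading colloid colour, and a signal that falls with time. Compare extinction spectra too, looking for the strongest aggregate band, around 700 nm. Colour change alone is insufficient, since overdosed samples also aggregate.

Dilute the strong standards and samples into the rising part of the calibration, often below about 1 µM. The peak depends on dye and colloid, so locate it by scanning 0.1 to 100 µM in decades, then refining. Add dye with rapid mixing, aggregate with a fixed salt dose if needed (recalibrating afterwards), and measure after a fixed delay. Run unknowns at two dilutions, since one intensity can correspond to two concentrations.

If the dye absorbs near the laser wavelength, also suspect absorption of the laser and scattered light. Focusing just inside the cuvette wall should then recover signal. Surface saturation alone would give a plateau.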